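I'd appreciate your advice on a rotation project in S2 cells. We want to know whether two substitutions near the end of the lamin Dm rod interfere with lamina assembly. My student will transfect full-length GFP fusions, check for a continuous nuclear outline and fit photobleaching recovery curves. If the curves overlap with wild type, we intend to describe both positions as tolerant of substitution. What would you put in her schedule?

Schedule some cloning first. She needs both mutants and wild type with the CaaX farnesylation motif intact and disabled, all six in S2 cells.

The reason is a Dm phosphomimetic beside the localization signal. In human cells, intact CaaX hides much of its failure to accumulate in the nucleus, and in fly cells the intact protein reportedly recovers like wild type. Your mutations lie elsewhere and unmasking has yet to be shown in fly cells, so this experiment will tell you whether it applies.

Have her count about 200 cells per construct at 24 and 48 h, noting rims and classifying distribution. At least 75% of signal in one compartment makes a cell nuclear or cytoplasmic, and anything else is mixed. She should collect separate rim, nucleoplasmic and cytoplasmic curves and compare only within a compartment.

Pair each mutant with its own background's wild type at similar expression, as disabling CaaX reduces rim targeting. Keep both backgrounds and report masking if a gap arises or grows greatly without CaaX. Otherwise continue with intact constructs. Report no detected effect only after both comparisons match.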